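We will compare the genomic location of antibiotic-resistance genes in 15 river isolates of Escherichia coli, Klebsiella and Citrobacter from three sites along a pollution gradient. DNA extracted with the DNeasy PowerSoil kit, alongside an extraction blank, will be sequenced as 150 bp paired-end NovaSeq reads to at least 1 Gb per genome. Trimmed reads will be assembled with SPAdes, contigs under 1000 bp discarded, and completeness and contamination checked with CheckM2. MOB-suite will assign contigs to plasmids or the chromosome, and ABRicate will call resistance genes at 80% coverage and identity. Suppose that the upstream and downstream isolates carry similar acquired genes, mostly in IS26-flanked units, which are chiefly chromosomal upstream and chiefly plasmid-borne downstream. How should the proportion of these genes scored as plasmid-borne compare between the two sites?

The obvious reading is that the plasmid-borne proportion will be low upstream and high downstream. That requires each resistance gene to stay linked, in the assembly, to the molecule that carries it.

IS26 is about 820 bp long, more than these read pairs can normally span, and its copies are nearly identical. SPAdes will therefore break at the flanking copies, leaving most resistance units as short, separate contigs with no chromosomal or plasmid backbone attached. The same unit yields essentially the same contig from either location, and extra depth will not help. MOB-suite must then rely largely on resemblance to known plasmids, so it may call a chromosomal unit plasmid-borne or leave a true plasmid unit in the chromosomal bin. CheckM2 will not detect either error.

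We should therefore expect the two sites to score much more alike than they really are, perhaps indistinguishably. Similar proportions cannot be read as similar locations, and the comparison needs long-read or hybrid assemblies that span each unit into unique flanking sequence.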